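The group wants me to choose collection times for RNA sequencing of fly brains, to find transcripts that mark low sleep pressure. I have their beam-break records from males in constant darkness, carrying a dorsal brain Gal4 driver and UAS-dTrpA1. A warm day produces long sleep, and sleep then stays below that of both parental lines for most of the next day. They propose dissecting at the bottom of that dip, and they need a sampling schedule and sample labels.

Labelling those samples "low sleep pressure" assumes that the dip results from the preceding sleep. Nothing I have shows that. The driver may also label the ventral nerve cord, and cord neurons could cause the dip while brain neurons cause the sleep. I could end up sequencing an after-effect of cord activation. The parental lines cannot exclude this, since they lack activation in both places.

Before booking any sequencing, I will do the following.

1. I will cross the driver to UAS-dTrpA1 with and without tsh-Gal80, to block cord expression, and make driver-only and effector-only controls in both backgrounds.
2. I will image GFP in brains and cords with identical settings. I need cord label gone and target label intact. Anything else leaves the behaviour ambiguous, and a target that expresses tsh rules this approach out.
3. I will record all groups together, still using males in darkness, through baseline at 22°C, 24 hours at 29°C and at least one full recovery day.
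4. I will calculate (experimental sleep − its baseline) − (control sleep − its baseline) separately for the warm day and recovery. For each, I will test the interaction between genotype and Gal80 rather than compare significance stars.

If the flies sleep just as much with Gal80 but the dip is gone, the dip needs tsh-expressing cells, and I will advise against using it to define low pressure. If they sleep less, a smaller dip could still be a true rebound. If both effects go, I cannot attribute either to our brain target alone.

If both stay, I will schedule collections from the Gal80 flies' own time course, with time-matched controls, and label them "after induced sleep", because homeostasis would still be unproven. We would also need video and arousal tests, plus drivers sharing the off-target pattern before naming a region.

The precedent is thin, just one driver, and its cord neurons were never activated alone. Our dip may well be real rebound, but a few crosses cost much less than the libraries.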